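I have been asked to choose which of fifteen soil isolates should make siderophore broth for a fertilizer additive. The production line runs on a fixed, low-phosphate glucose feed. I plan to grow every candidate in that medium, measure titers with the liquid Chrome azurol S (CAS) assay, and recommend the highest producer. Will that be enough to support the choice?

A siderophore titer belongs to a strain and its medium together. Changing the carbon source can move it as much as fivefold, and low phosphate can cost one rhodococcus much of its yield. If I were looking for the strains with the greatest capacity, a single medium could mislead me, and I would run glucose and succinate in parallel at full phosphate.

Here, though, the feed is fixed. An isolate that excels only on succinate, or only with plenty of phosphate, will never meet those conditions on our line. A poor titer in the feed is exactly what I need to know about, and no result from another medium could change my recommendation.

I'll wash the precultures three times in saline, inoculate the feed medium, and sample on days 3, 5 and 9 to catch both early and late production. Samples, blanks and desferrioxamine B standards will share the same medium background. Once the color is stable, I'll read at 630 nm, convert (blank − sample)/blank within the linear range, and correct for any dilution, counting close values as ties.

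I will screen in the process medium alone and recommend its best performer.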